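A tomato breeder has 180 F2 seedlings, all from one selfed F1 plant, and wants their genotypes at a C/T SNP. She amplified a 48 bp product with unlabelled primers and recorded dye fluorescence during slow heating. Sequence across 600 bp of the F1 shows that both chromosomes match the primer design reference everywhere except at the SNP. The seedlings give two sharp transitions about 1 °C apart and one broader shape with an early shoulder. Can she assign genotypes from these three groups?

Each curve arises from the duplexes present after PCR. A homozygote yields one perfectly paired species. A heterozygote yields two alleles, in fractions p and 1-p, whose strands reanneal at random. The homoduplex fractions are therefore p² and (1-p)², leaving 2p(1-p) as heteroduplexes, which melt early.

Equal amplification gives p = 0.5, so half the duplexes contribute to the shoulder. If one chromosome mismatches a primer, even at the 5' end, its allele can start amplifying late and never catch up. At p = 0.9, the heteroduplex fraction is only 18%, and the curve approaches the homozygote of the matched allele.

That mechanism requires the chromosomes to differ under a primer. Here every seedling inherited this region from the F1, whose two copies both match the primers. We can therefore expect p to be near 0.5, and the ordinary reading follows.

She should normalise the curves and, with her usual controls, call the shouldered group CT. The higher-melting sharp group is CC, because a G:C pair is more stable than an A:T pair, and the lower one is TT.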